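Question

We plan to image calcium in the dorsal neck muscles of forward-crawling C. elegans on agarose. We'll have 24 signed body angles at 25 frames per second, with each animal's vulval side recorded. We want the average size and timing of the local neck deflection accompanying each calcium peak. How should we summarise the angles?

Best answer

The common worry is that worms lie on either flank, but recording the vulval side fixes your sign convention.

You will be merging many events, which erases a response if some go up while others go down. Averaged spectra of antibiotic-treated bacteria can look untreated for this reason, though averaging can serve when the cells all shift one way. With worm interneurons, signed means can miss changes that have no consistent side, and total bending can hide undulation trading against turning. That is when posture needs splitting into modes.

Your events, however, come from dorsal muscle, which shortens the dorsal side whether the bend belongs to a wave or a turn. The deflections you want share a direction and will reinforce one another.

Use an ordinary signed average. Make dorsal positive, add the angles spanning the imaged muscles, and align that trace to the calcium peaks. Average within each worm, read off the deflection and lag, and summarise those across animals.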